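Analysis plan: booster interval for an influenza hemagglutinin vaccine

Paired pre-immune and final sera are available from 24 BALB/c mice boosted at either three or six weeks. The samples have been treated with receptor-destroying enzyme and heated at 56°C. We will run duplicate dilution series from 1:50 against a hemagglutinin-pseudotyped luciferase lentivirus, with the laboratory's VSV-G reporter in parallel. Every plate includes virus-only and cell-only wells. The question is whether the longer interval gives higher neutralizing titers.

VSV-G will serve as the specificity control, as usual. It becomes a doubtful choice with ferret sera, which can inhibit it nonspecifically even after enzyme and heat treatment, and for which the RD114-derived envelope RdPro is the better starting point. These sera come from mice, where either envelope is reasonable. VSV-G is easier to produce and already in use, so there is no reason to replace it.

1. The first plate will provide the routine control check. It will carry several pre-immune and final sera across all dilutions, including 1:50, with the study's cells, backbone and serum treatment. Published information on species differences is slight, and this plate confirms performance in our hands.
2. Readings for each reporter will be converted to percent infectivity as 100 × (test well − cell-only mean) / (virus-only mean − cell-only mean).
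3. We expect VSV-G to lie near 100% with no dependence on serum dose. Once the first plate confirms this, we will set limits from the spread of the virus-only replicates and apply them to the remaining plates. A new serum source or treatment would require another check.
4. Any sample that lowers VSV-G beyond those limits will be examined for cytotoxicity or general inhibition. Any pre-immune sample that lowers the influenza signal will be examined for residual inhibitors or prior exposure.
5. A four-parameter logistic curve will be fitted to each influenza series. The titer will be the reciprocal dilution at 50% infectivity. Sera that do not reach 50% neutralization at the first dilution will be recorded as below 50.
6. We will compare log titers between schedules, taking the mouse as the unit of analysis and treating out-of-range titers as censored. The result will be reported as a ratio of geometric mean titers with a 95% confidence interval.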